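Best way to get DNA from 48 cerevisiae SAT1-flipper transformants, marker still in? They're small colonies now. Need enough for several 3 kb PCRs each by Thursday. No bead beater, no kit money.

I'd use lithium acetate/SDS extraction. It costs almost nothing, takes about two hours for 48, and normally handles 3 kb products.

Patch the colonies today onto YPD agar with 10 or 75 µg/mL nourseothricin, using a dose that stops the parent, and grow for one to two days at 30 °C. This gives you more cells and a master plate, while selecting against premature flip-outs. Stick to plates, since cerevisiae carrying the usual MAL2-driven flipper can grow poorly in nourseothricin broth. Then process the patches as follows.

- Suspend a match-head of cells in 100 µL of 200 mM lithium acetate with 1% SDS.
- Heat at 70 °C for 5 to 10 minutes.
- Add 300 µL of absolute ethanol, vortex and spin at 15,000 g for 3 minutes.
- Wash with 500 µL of 70% ethanol, remove all the liquid and air-dry briefly.
- Resuspend in 100 µL of TE, spin down the debris and keep the supernatant.
- Use 1 µL per 25 to 50 µL PCR, with 35 cycles and a generous extension, about 3 to 4 minutes for Taq.

Try four clones and the parent first, including a primer pair known to give about 3 kb. If the bands are weak, dilute the template tenfold, since residual SDS inhibits PCR.

If only short products amplify, vortex cells with glass beads, detergent lysis buffer and phenol-chloroform for 3 minutes in a fume hood, then ethanol-precipitate the aqueous phase. An ordinary vortexer is enough.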